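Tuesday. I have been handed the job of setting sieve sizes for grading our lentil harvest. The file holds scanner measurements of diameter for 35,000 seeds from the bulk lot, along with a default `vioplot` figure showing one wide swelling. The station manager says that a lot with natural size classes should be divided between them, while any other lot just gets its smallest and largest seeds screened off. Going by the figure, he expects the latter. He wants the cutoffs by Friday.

The cutoffs depend on the number of peaks, and that figure cannot settle it. Its smoothing can merge equal classes about 2.5 within-class standard deviations apart, and having 35,000 seeds is no protection. If I simply trim the tails, I may bag two grades together.

So I will start with `diptest::dip.test(diameter)`, after making sure the scanner has not rounded heavily. A small p-value outweighs the smooth outline. Then I will draw `DataVisualizations::MDplot` and a fine histogram. If both show the same substantial valley, that is my candidate cutoff. Tiny ripples do not count. I will also look for shoulders against a Gaussian built from the median and IQR/1.349, and check the quantiles, range and skewness.

If all that is quiet, I need to know how much I could have missed. I will simulate lots of this size with one class, and with two classes 2 to 3 standard deviations apart, testing about 100 of each setting. Unequal classes will probably be harder to find. Then I can recommend tail screening, noting "no evidence of multimodality" and the detectable separation.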